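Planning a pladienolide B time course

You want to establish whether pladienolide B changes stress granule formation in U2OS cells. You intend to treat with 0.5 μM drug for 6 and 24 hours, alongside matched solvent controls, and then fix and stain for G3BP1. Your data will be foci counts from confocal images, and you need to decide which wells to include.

Likely problem: Treated and control wells can look equally blank even when the drug has blocked assembly. A day of pladienolide B nearly abolishes arsenite-induced granules, probably by leaving too little mRNA in the cytoplasm.

Remedy: At each time, include drug and solvent with and without 0.25 mM arsenite for the final 30 minutes. Measure area as well as positive cells, because granules at 6 hours are smaller but still present.

Should the drug alone give puncta, stain for eIF3b, eIF4B and RPS6, and separately try cycloheximide (100 μg/ml, 30 minutes) and ISRIB pretreatment (5 μM) beside canonical granules. The noncanonical puncta caused by madrasin lack those markers and resist both agents.

Is this sure to work? The challenge does reveal suppression in this line, provided arsenite alone gives granules in most cells. It cannot tell you the cause. Confirming with SF3B1 siRNA (72 hours) and thapsigargin (1 μM, 1 hour) is workable, but is not shown to beat other checks and does not prove action through splicing. Add the arsenite wells, and confirm any suppression before reporting it.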